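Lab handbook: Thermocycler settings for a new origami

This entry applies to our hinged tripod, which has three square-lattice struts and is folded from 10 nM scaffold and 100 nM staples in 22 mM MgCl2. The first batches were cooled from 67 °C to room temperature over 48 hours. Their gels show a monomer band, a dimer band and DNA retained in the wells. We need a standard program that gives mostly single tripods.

Such gels probably arise when tripods finish folding early and then associate during the remaining warm hours. Even complex designs can fold in 1–4 hours, so longer is not safer.

1. Record scattering from the folding mixture in a temperature-controlled fluorometer, with excitation and detection both at 350 nm. Staple binding adds mass and raises the signal.
2. Denature at 67 °C, then descend 1 °C every 30 minutes. Faster cooling makes the window appear too low.
3. Note the steps with large rises, because folding happens there. Assign 10–30 minutes to those that plateau quickly and an hour to those still climbing.
4. Program 15 minutes at 67 °C, those steps, and rapid cooling to 4 °C. This removes the unnecessary warm time.
5. Run a gel beside an old batch and image extracted monomers. Aggregates also scatter, and the evidence for shorter programs is only qualitative.

If you cannot measure, try 65 to 58 °C at 30 minutes per degree in step 4, remembering that this misses designs that fold lower.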